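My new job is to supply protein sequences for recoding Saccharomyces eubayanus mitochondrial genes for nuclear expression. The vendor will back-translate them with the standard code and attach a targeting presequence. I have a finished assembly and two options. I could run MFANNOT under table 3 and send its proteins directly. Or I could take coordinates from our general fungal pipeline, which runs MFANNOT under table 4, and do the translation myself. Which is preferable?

The familiar danger is that mitochondrial UGA becomes a stop in the cytosol, but back-translation from protein takes care of that.

What separates my options is that the first ties the choice of gene ends to the choice of amino acids. With those decisions on one switch, I can't correct the contents without also changing what counts as a beginning. If the newly allowed signal is common outside genes, their boundaries will creep outward.

Here that signal is AUA. Table 3 calls it methionine, and MFANNOT goes on to treat it as an initiator, a role not demonstrated for yeast mitochondrial genes. AT-rich flanks are full of it. I could end up paying for spurious residues between the presequence and the real protein, then blaming import if a construct failed. No internal stop would warn me, because the extension stays in frame.

So I'll take the second route, since MFANNOT's table 3 starts aren't dependable even when table 3 is the organism's code. I'll use the `-g 4` coordinates, join the exons, and translate them with table 3. The pipeline's own protein file must stay out of the order, as it puts leucine at CUN and isoleucine at AUA, where I need threonine and methionine. Before sending anything, I'll confirm an AUG start for each gene and align each N-terminus with its curated S. cerevisiae counterpart.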